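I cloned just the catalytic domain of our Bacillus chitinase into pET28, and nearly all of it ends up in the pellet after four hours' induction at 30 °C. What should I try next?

Try colder, gentler induction first. Grow to an OD600 of about 0.6, cool the culture to 16 to 18 °C, add 0.1 mM IPTG and leave it overnight. Lyse thoroughly in 50 mM Tris pH 8, 300 mM NaCl and 10% glycerol, then compare total, soluble and pellet fractions. Assay the supernatant on a 4-MU or pNP chitooligosaccharide against an empty-vector control, since even a faint soluble band can give milligrams per litre.

Meanwhile, check your boundaries against an AlphaFold model of the whole protein. Clipping a strand or helix of the barrel, or exposing a hydrophobic face that packed against another domain, is rarely fixed by cooling. If you see either, make two or three versions extending five to ten residues into the linkers, or restore the neighbouring domain. Make sure the signal peptide is gone, too.

If the boundaries look right but cold induction fails, move to a cleavable N-terminal MBP or SUMO fusion, or coexpress GroEL/ES. Check activity after cleavage, as MBP can keep misfolded protein in solution.

Refolding is the fallback. Dissolve washed inclusion bodies in 8 M urea, dilute into cold buffer with 0.4 M arginine to below 0.1 mg/mL, then dialyse and keep the active monomer from gel filtration.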